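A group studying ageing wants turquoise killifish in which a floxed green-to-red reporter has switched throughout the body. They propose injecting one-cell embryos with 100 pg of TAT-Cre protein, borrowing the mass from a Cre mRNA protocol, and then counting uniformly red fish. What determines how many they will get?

A uniformly red fish requires excision in every lineage. Insufficient Cre leaves some or all lineages green. Protein probably needs more mass than mRNA because transcripts are translated repeatedly. In zebrafish, 100 pg does nothing detectable, 0.5 ng mostly makes mosaics, and about 1 ng fully converts most healthy larvae. At 10 ng, only half the embryos stay healthy.

Usable yield is the healthy fraction multiplied by the fraction of those losing all green. Killifish may peak elsewhere, so inject 0.5, 1, 2 and 5 ng into the cell, beside mock-injected siblings, and adopt the dose maximising that product.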